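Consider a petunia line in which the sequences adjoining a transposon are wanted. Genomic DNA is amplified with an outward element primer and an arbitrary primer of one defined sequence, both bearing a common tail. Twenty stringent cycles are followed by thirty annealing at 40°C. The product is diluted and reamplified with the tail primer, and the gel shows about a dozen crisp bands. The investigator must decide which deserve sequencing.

Reamplify with a nested element primer before trusting any band. This requires a second stretch of known sequence, which unrelated products lack.

Nesting can often be omitted when a highly degenerate primer is allowed only a few permissive cycles. Each variant is then scarce, and background requiring two inefficient priming events is thought to lag far behind junctions requiring one. Here, however, a single sequence is present at full concentration for thirty permissive cycles. Fragments with the arbitrary primer at both ends have ample opportunity to form and multiply, and they make crisp bands just as they do in arbitrary-primer fingerprinting. The customary suspicion is therefore justified.

Dilute the first reaction about a hundredfold. Amplify at stringent annealing temperature with the arbitrary primer and an untailed element primer lying nearer the element's end. Run an arbitrary-primer-only reaction beside it, and disregard bands common to both lanes. Favor products that depend on the nested primer and shorten by the expected distance. Sequence these, and accept those containing the remaining element sequence followed by new DNA.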